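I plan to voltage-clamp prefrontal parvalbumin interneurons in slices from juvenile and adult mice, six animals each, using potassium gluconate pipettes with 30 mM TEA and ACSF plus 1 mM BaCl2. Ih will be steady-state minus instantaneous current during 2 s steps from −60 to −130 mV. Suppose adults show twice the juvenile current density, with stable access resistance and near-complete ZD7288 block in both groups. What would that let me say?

The signal begins as HCN channels open during hyperpolarisation. Barium suppresses inward rectifiers that could mimic it, while TEA reduces other potassium currents. Sodium channels remain unblocked, but they are essentially closed during the steps, and any rebound spikes follow the measurement. Synaptic events last milliseconds and average out of the steady-state window, while steady background conductance is subtracted. Contamination would have to supply half the adult signal to explain the difference, which near-complete ZD7288 block makes implausible.

Some genuine Ih is left behind. Channels already open at −60 mV contribute to the subtracted instantaneous current, very slow channels may not finish opening, and distal dendritic current is attenuated. However, few channels are open at −60 mV, and two seconds at −130 mV activates most of the rest, so these losses are unlikely to differ enough to produce a twofold effect. Dividing by capacitance then accounts approximately for cell size.

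The result would support the statement that somatically recorded Ih density in prefrontal parvalbumin interneurons is about twice as high in adults as in juveniles, consistent with a developmental increase in functional HCN current. It would not by itself distinguish more channels from altered gating or location, or establish the effect on firing.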